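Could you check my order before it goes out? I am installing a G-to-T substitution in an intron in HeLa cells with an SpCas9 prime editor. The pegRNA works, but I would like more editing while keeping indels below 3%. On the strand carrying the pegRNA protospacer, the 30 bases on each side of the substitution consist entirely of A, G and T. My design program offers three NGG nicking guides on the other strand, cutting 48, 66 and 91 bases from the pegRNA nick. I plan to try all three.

A hasty answer would send you looking for an edit-specific guide that cannot exist here. Such a guide, called PE3b, nicks mostly after editing and so limits the simultaneous nicks that promote indels. Programs restricted to NGG can miss one when a weak but usable NAG PAM lies near the edit on the opposite strand.

Both PAMs, however, need a G on that strand, which means a C on the strand you described. You have no C within 30 bases, and your substitution adds none. Any target overlapping the edit would have its PAM inside that window, so including NAG would uncover no PE3b guide.

Order your three guides, which all fall in the usual range of about 40–100 bases. Sequence replicates of each alongside untreated and pegRNA-only cells. Calculate correction as (treated − baseline)/(1 − baseline), using fractions of correctly edited, indel-free reads. Among guides that beat the pegRNA alone and stay below 3% indels, take the best correction-to-indel ratio. If none qualifies, leave out the second nick.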